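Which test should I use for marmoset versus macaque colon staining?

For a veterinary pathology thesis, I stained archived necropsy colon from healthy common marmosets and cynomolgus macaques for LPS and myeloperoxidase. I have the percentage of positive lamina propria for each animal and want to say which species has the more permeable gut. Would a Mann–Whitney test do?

It would compare staining, but staining also reflects retention and resident cells, so it cannot rank permeability across species. Healthy African green monkeys exceed healthy rhesus on both markers, even matching some chronically SIV-infected rhesus, with intact epithelium and hardly any LPS in peripheral nodes. Whether your species differ similarly needs checking.

Treat your values as two separate baselines for judging disease. To compare barriers, stain claudin-3 and calculate 100 × damaged epithelial length / total length, then stain axillary nodes for LPS and E. coli. Continuous epithelium with clean nodes indicates containment, however dark the colon.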